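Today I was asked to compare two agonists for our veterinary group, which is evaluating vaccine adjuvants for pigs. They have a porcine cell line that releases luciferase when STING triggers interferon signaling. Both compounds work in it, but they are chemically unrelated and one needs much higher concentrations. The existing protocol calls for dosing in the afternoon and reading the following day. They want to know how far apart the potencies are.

The medium will contain luciferase built up since dosing. If one agonist acts slowly, its EC50 may still be dropping when the other's has nearly stopped. The overnight ratio could then be an order of magnitude or more from an earlier one, and neither matching maxima nor close replicates would warn me.

First, and most important, I'll run whole curves at both 8 and 24 hours, keeping cell density, medium and solvent matched. I'll extend the dilutions enough to catch a 100-fold shift and confirm that the weaker early signal still defines both plateaus.

Second, I'll calculate R(t) = EC50_B(t) / EC50_A(t) for each time and S = EC50(8 h) / EC50(24 h) for each compound. Between readings, R changes by S_A / S_B. I'll obtain that factor from each independent experiment and test whether its logarithm differs from zero. If so, I'll add times to see whether R levels off.

Third, I'll blot for phosphorylated STING over the first several hours, using an antibody validated for pig and normalizing to a loading control. Equal concentrations would drive the pathway unequally, so I'll use each compound's EC80 and record that it came from the 24-hour curve.

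Fourth, I'll report according to the shifts. If they are similar, the group gets one ratio for 8 to 24 hours. If they differ, the group gets each ratio with its time, and I'll call none of them the true value. Should only one endpoint prove usable, I'll say that the gap might look very different earlier or later.

A lag would not tell me its mechanism, since a very dilute compound may simply bind or accumulate slowly. The evidence on how large these shifts get is also narrow, so I can't borrow a correction factor. I need to measure them in these pig cells.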